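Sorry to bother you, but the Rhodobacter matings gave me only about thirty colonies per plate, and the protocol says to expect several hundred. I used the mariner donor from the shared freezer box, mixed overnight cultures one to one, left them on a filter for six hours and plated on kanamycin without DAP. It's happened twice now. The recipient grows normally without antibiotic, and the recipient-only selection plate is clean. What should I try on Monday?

My best bet is the overnight donor, since stationary E. coli transfers poorly and six hours is fairly short for Rhodobacter. Your clean control suggests the thirty colonies are real, so you probably just need more efficient mating.

For Monday, in order of priority:

- Dilute the donor 1:50 into LB with antibiotic and 0.3 mM DAP, and harvest at an OD600 of about 0.5. Start the Rhodobacter early enough to have it in mid to late log phase.
- Check that the mating agar also contains DAP, because the donor lyses without it.
- Wash the donor twice, gently, as leftover kanamycin harms the recipient.
- Compare six hours with overnight at 30 °C, each at 1:1 and 1:4 donor to recipient.

Include one filter done the old way, resuspend each thoroughly in 1 mL, and plate dilutions with and without kanamycin, omitting DAP. Low counts on both mean poor recipient recovery, while low counts only on kanamycin point to transfer or transposition. Allow three to four days before counting.

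If nothing improves, try a donor stock that recently worked for someone else, or move verified plasmid into fresh donor cells. Freeze the leftover mating suspensions in 15% glycerol so you can plate more of whichever works best.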